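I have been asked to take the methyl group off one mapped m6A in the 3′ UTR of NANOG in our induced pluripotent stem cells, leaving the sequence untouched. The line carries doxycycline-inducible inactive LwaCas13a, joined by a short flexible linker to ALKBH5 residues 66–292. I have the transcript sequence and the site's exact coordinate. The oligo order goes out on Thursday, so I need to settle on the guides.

I should put the spacer directly over the methylated adenosine. Calling it position 0, I'll take the reverse complement of a unique 28-nt window, starting with −14 to +13, and compare one or two shifted windows that still contain it. ALKBH5's preference for single-stranded RNA tempts me to leave the base exposed, but with this fusion even a 3-nt gap can mean no demethylation. Offsets from other Cas13 editors don't transfer. That sharp boundary rests on little evidence, so I'll add one flanking guide, expecting it to be negative.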